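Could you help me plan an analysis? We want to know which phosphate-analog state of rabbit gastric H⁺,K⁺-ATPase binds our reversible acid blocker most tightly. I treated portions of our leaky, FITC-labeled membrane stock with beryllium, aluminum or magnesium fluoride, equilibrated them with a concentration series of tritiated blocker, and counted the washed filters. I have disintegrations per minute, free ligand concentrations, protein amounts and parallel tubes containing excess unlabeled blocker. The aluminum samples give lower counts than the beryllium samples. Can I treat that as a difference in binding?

Aluminum fluoride can suppress FITC emission without a corresponding change in pump shape, which matters whenever the label's brightness is the measurement. Your measurement is tritium retained on a filter. It does not depend on the label's fluorescence, so keep the aluminum samples and use a standard saturation analysis.

1. At every concentration, subtract the counts obtained with excess unlabeled blocker from the total counts for the same treatment.
2. Convert the difference to picomoles using the specific activity, and divide by milligrams of protein.
3. Fit B = Bmax × L/(Kd + L) separately for the three states, where B is specific binding and L is free blocker concentration.
4. Compare Kd and Bmax, with confidence intervals, across independent preparations. The state with the lowest Kd binds most tightly.

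If the gap remains in the specific counts, you can read it as a real binding difference. The fits will tell you whether it reflects weaker affinity, fewer available sites or both. State in your methods that all three conditions used the same labeled stock.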